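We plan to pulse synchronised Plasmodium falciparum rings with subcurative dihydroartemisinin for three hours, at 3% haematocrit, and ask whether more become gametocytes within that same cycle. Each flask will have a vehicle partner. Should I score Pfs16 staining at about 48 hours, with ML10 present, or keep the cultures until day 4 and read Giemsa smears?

Your first option records the start of a process, while your claim concerns its result. A treatment can leave an early step working, or even stimulate it, without the later ones following. Biochemists meet this when they add the enzyme ETF:QO to finished lipid vesicles: electrons flow, yet ATP production suffers, probably because the membranes leak protons.

Pfs16 is your electron flow, and gametocytes are your ATP. After this pulse, the positive fraction can rise within the cycle with no detectable increase in developing gametocytes, so you could report induction where none is demonstrable. The evidence is thin and the cause unknown.

Choose the smears. Call treatment day 0, and add N-acetylglucosamine after washout. Measure each arm's parasitaemia on day 1, before schizonts rupture. On day 4, count only clearly D-shaped or elongated gametocytes per red cell. Percentage conversion is 100 × day-4 gametocytaemia / day-1 parasitaemia. Report gametocytaemia too, and smear both arms again later in case the drug delays development. Any increase seen only with Pfs16 remains unconfirmed.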